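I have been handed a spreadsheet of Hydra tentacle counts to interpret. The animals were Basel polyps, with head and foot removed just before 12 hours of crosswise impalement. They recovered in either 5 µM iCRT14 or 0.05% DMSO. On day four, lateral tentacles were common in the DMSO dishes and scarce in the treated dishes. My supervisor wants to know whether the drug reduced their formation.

Could these animals have lacked tentacles regardless of treatment? That would worry me with AEP, which activates Wnt genes after impalement without making ectopic heads, or with aboral wounds still attached to a regenerating oral end. But these are lateral wounds in Basel, and the vehicle animals responded.

The ordinary comparison is appropriate. I will estimate the difference in ectopic tentacles per animal, keeping the zeros and allowing for dish effects. If the confidence interval supports a decrease, I will report that iCRT14 reduced formation, consistent with TCF dependence.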